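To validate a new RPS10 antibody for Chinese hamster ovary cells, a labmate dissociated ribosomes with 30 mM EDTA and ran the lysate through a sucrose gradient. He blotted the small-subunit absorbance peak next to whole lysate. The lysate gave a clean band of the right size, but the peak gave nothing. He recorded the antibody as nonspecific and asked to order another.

The telling detail is the 30 mM EDTA. In human lysate, that treatment appears to take essentially all RPS10 off the subunit, so a good antibody could give this blank lane. Hamster cells need checking, as the evidence comes from one human line.

Before reordering, he should locate 18S rRNA in treated and untreated gradients and blot every fraction. A band that follows 18S without EDTA but moves to the top with it supports release. Testing an RPLP0 antibody would likewise require locating 28S, because that protein partly detaches.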